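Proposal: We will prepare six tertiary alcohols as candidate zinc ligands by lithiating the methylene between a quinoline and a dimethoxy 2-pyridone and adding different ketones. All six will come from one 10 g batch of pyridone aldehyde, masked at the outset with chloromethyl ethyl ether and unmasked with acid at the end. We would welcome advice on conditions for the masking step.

Review: The whole series rests on a reaction that can occur at either of two positions, with a reagent unlike those behind the standard advice. Selectivity belongs to both partners together, so a recipe chosen by looking up only one of them may favour the opposite position.

A search under pyridones will suggest silver carbonate in a non-polar solvent for O-alkylation. With this chloromethyl ether it can give solely the N-isomer, probably because the reagent is more cation-like than a simple halide. That isomer turns wine-purple with LDA, just as the O-isomer does, but can yield no ketone adduct. The applicants could lose the batch and conclude that their ketones were too hindered.

I recommend an amine base in a polar solvent, without silver. Dissolve a small portion in dry DMF at 0.3 M, add diisopropylethylamine (2 equivalents) and then the volatile, carcinogenic chloromethyl ether (3 equivalents), and stir for 3 hours at room temperature. Add water, extract with ethyl acetate and measure the crude ratio by NMR. About 4:1 in favour of oxygen is a reasonable expectation, though its basis is narrow, and dichloromethane can invert it. Separate on silica, starting with 9:1 hexanes/ethyl acetate. Commit the 10 g only once the major product shows its acetal carbon near 91 ppm, rather than at 71–78 ppm.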